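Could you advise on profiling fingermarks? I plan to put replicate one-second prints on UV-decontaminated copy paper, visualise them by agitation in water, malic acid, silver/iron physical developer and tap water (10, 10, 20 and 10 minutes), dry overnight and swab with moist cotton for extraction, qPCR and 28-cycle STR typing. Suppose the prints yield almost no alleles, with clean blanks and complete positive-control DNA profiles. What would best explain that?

Complete positive controls show that amplification and typing work, which points to the samples. A one-second touch leaves little DNA, and swabbing paper recovers only part of it. Could the baths remove enough to matter? Fifty minutes of agitation gives loose cells and soluble DNA ample time to wash out, while acid and iron can damage the remainder. A full 28-cycle profile needs roughly 100–200 pg, so there is no margin. Untreated prints would show how much is lost, and the qPCR internal control would reveal any metal inhibition. The best explanation is that physical developer processing stripped an already tiny deposit, leaving too little DNA to type.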